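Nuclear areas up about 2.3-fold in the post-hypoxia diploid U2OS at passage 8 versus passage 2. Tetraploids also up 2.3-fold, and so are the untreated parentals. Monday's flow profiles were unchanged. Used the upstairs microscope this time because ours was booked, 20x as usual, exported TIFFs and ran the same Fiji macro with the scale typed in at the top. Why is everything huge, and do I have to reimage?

It's almost certainly the typed scale, so you shouldn't need to reimage. A different camera, adapter or binning changes pixel size even at 20x, and a 1.5-fold linear difference gives about 2.3-fold in area. Check whether the upstairs scope had a 1.5x magnification changer engaged.

Get the true µm per pixel from a stage micrometer imaged with the same settings. The original files' metadata may also give it, but can miss a manual changer. Expect roughly your old value divided by 1.5, but use the measured number.

Rerun the macro rather than just rescaling the results, since size filters may have excluded different nuclei. Adjust any settings given in pixels and inspect a few outlines. The parentals should then match their earlier areas.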